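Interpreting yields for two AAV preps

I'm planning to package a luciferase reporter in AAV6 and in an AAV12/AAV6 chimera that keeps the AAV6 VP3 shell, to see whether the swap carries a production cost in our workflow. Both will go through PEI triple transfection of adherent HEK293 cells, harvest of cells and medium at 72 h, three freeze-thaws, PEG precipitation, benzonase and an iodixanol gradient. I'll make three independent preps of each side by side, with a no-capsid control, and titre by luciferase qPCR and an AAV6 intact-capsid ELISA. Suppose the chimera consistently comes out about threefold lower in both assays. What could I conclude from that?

The detail to weigh is that an AAV6 intact-capsid ELISA depends on a conformational epitope, so a chimera could read low simply because the antibody binds it poorly. Here that is unlikely. The epitope lies on the VP3 shell, which both vectors share, and the luciferase qPCR, which uses an identical target and no antibody, shows the same threefold drop. The no-capsid control checks for leftover plasmid, and consistency across three side-by-side preps makes an unlucky transfection a poor explanation.

You could therefore conclude that the swap carries a real production cost: the chimera yields about one third as much purified vector as AAV6 in your workflow. Because genomes and capsids fall together, the recovered material has a similar genome-to-capsid ratio, and you simply have fewer particles. These final titres don't locate the step at which the shortfall arises, but you don't need that to plan production. Allow roughly three times as much culture for the same number of vector genomes.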